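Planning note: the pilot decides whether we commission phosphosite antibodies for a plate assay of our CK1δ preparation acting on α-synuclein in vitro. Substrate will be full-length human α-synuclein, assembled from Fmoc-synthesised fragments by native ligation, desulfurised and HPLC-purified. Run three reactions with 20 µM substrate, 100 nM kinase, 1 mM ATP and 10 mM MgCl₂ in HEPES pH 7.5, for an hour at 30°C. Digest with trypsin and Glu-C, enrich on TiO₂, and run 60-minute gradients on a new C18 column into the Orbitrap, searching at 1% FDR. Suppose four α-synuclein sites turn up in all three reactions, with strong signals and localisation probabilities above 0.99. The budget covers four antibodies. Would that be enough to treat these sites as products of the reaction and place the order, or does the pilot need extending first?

The pilot has no control lacking kinase or ATP, so the decision turns on whether these signals could arise anywhere other than the reaction. Replication alone cannot settle that, because all three reactions share their ingredients.

Substrate purified from cells could arrive already phosphorylated, and TiO₂ would make even a trace conspicuous. This substrate is synthetic, however, and assembly from ordinary Fmoc amino acids, ligation and desulfurisation offer no credible route to phosphorylated residues. Sulfation is a near match in mass and can arise during removal of sulfonyl protecting groups from arginine, but human α-synuclein contains no arginine. Sulfate also tends to fall off during fragmentation, which fits poorly with confident localisation.

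In the tube, ATP and magnesium will not appreciably phosphorylate protein unaided in an hour at 30°C. The kinase preparation could contribute its own phosphopeptides, but these would match CK1δ or host proteins. A copurifying kinase might modify the substrate, which would matter for a claim about CK1δ specificity. The assay is for this preparation, though, so those sites would still be its products, and omitting the enzyme would not distinguish the two anyway.

Digestion and enrichment can lose sites or alter their apparent abundance, but they do not create them. A new column removes the main source of carryover from earlier experiments, and carryover among these three runs would still originate in a kinase reaction. A 1% FDR permits occasional wrong matches, but strong, repeated spectra with localisation above 0.99 make wrong peptides or misplaced phosphates unlikely. Enriched signals do not establish occupancy, so the four sites may differ in plate sensitivity. That bears on enzyme dose and incubation time during assay development, without putting their origin in doubt.

With high confidence, the supposed result would be enough to treat all four sites as products of the reaction, since no plausible alternative source remains for a blank to expose. Place the order without extending the pilot.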